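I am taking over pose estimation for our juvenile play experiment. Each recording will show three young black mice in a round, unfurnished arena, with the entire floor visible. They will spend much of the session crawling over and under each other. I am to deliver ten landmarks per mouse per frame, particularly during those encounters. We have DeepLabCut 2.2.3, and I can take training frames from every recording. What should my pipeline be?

I should draw corrected identity markers onto the videos, train a single-animal project on them, and test it against multi-animal mode before committing. Multi-animal DeepLabCut drops keypoints when similar mice crowd, and the marked approach recovers more correct ones. My trios never leave view, so I won't have predictions for absent mice to delete.

First I'll set aside contact clips and label them by hand. My score will be correct points divided by all true points. If I divided by predicted points, a tracker could skip the hardest landmarks and still look good. I'll keep separate counts of misplaced points and wrong identities.

Next I'll run the multi-animal tracker with six points per mouse, since track stitching can fail with only two. If it handles contact well enough, I'll extend it to ten landmarks and recheck. If omissions dominate, I'll correct its swaps and draw two of the six points on each animal in its own color.

The single-animal project will use EfficientNet_b0 and thirty body parts, with names like `pink_neck` and `teal_neck`. I'll label by marker and estimate anything covered by a playmate. Both training and prediction will use marked video. I'll add about 200 frames each round until held-out accuracy flattens.

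In videos that supply training frames, I can expect about nine points in ten to be correct, even in some scenes where uncorrected multi-animal tracking gets under half. The gain is usually smaller than that. Misplacements sometimes rise, and identity errors may not fall.

I won't count on extra labeling to rescue multi-animal mode. It brings little, although the evidence is limited and comes from a version that cannot add missing points during refinement.

Finally, I'll score both trackers on their shared landmarks in the reserved clips. I'll deliver the marked project's coordinates if more are correct and the misplacements are tolerable.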